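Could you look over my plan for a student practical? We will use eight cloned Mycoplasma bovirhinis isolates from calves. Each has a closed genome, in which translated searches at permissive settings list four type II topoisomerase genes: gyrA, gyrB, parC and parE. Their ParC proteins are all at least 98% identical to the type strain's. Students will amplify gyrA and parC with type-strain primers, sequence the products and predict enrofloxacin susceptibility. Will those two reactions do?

Yes, those two reactions will do. Type-strain primers mislead when an isolate carries parC′, a divergent homolog common in Japanese M. bovirhinis. It can hold a Ser80 substitution while ordinary parC gives a clean wild-type read. However, each of your isolates has a closed genome, and permissive translated searches would readily have found a protein about 76% identical to ParC. Your isolates have just the ordinary gene.

Go ahead as planned. Check the primer sites against the assemblies, and confirm that the products cover GyrA codons 70–90 and ParC codons 67–87 in Escherichia coli numbering. Run both reactions with positive and no-template controls, sequence the products, and translate with genetic code 4.

Have students predict low susceptibility when GyrA Ser83 and ParC Ser80 are both substituted. Wild-type ParC supports higher susceptibility, even with a GyrA change. Other combinations need a measured minimum inhibitory concentration (MIC). Remind the class that these calls predict slightly overlapping MIC groups, and that clinical breakpoints are not established.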